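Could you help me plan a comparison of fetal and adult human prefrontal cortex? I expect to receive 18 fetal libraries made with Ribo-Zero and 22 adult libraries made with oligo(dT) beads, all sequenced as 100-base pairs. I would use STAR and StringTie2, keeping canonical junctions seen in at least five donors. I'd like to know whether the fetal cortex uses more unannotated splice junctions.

Junction calls come from an aligner deciding where to split reads, and STAR, like HISAT2, sometimes splits them falsely between nearby similar repeats. In cortex, suspect junctions make up roughly 7% of spliced alignments after rRNA depletion, five to eight times the poly(A) share, perhaps because more repeat-rich nascent RNA is retained. Your fetal group will carry that heavier burden. The five-donor rule won't protect you, since these junctions can recur, have canonical motifs and even be annotated.

Put all 40 alignments through EASTR first. It checks 100-base windows around the paired splice sites for similarity, counts copies of that sequence in the genome, and strips out alignments at suspect junctions. Keep the flagged list, as some may be real.

Then run StringTie2 and your usual filters, expecting about 5–20% fewer unannotated introns. Give the flagged fraction for each age group and recount distinct junctions.

Age and library type still coincide in your design, so prepare some adult RNA with Ribo-Zero too, screen it identically, and base the developmental claim on filtered counts from matching preparations.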